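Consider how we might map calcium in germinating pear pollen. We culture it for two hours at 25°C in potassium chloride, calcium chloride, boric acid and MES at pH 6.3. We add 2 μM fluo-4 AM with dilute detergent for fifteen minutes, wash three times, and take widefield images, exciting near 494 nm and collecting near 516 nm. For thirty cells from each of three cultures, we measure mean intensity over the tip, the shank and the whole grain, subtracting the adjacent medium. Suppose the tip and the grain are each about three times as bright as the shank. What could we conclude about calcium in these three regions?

Fluo-4 intensity depends on both the fraction of dye bound to calcium and the amount of dye in the light path. A widefield microscope collects light through the whole cell depth, and subtracting adjacent medium does not correct for thickness. A hydrated pear grain is roughly 30–40 μm across, whereas its tube is roughly 10 μm wide. With identical calcium and dye concentrations everywhere, the grain could therefore appear about three times as bright as the shank, which is the entire observed difference.

The tip is a different case, because it is no thicker than the shank and narrows at its end. Uniform calcium would make it similarly bright or dimmer. Vacuoles can reduce the dye-containing volume of the older shank, but differences in cytosol content are unlikely to give a threefold contrast against the cytoplasm-rich region just behind the tip.

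Natural fluorescence could also be mistaken for calcium. To explain the tip, it would have to be both strong and concentrated at the apex, whereas pollen tubes generally fluoresce weakly at these wavelengths. The grain's outer wall, the exine, can fluoresce appreciably, however, and this signal also survives subtraction of the medium. Unloaded pollen at the same exposure would measure that contribution, although it would leave the thickness problem untouched.

The result supports higher free calcium at the tip than in the nearby shank, though not a threefold concentration difference. It does not show that the grain has more calcium than the shank, or as much as the tip. The grain's brightness is most likely due to its depth, with some exine fluorescence, and its calcium could well be at the shank's resting level. Comparing all three regions requires a ratiometric indicator or a calcium-insensitive cytosolic reference dye, with autofluorescence subtracted. Confocal sections inside the cytoplasm would also remove much of the thickness bias.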